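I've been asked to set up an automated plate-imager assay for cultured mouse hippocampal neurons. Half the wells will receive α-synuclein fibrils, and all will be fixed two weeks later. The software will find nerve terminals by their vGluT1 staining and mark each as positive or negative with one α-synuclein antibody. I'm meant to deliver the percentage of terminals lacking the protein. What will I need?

First I need sister wells stained with a second antibody to a distant site. In mouse basolateral amygdala a month after striatal seeding, Syn1 scores about a quarter of vGluT1 terminals positive and Syn9027 about three quarters, despite similar dimming. I can't assume cultures follow suit, but if they do, my percentage would largely reflect my antibody.

I'll export background-subtracted intensities, divide by each antibody's untreated mean, and apply several matching cutoffs above background. If the antibodies agree throughout, I'll keep one. If matching closes a gap, I'll report intensity. Otherwise, I'll report intensity and positive fraction for both.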